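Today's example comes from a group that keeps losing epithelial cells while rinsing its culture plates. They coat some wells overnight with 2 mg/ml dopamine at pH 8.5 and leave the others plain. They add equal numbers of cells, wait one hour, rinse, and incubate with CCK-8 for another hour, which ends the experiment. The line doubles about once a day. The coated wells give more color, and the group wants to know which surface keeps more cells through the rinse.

Most of you would subtract the blanks, compare the absorbances and pick the surface with the higher value. Here, that is the right approach.

Recall when it would mislead us. If cells spend days on a substantial polydopamine coating, over a material that already suits them, contact can slow their division even as it improves attachment. The signal starts above the control and slips below it over 24–72 hours, because fewer cells accumulate while each remains similarly active. Not every laboratory sees this, so anyone planning prolonged culture should check with a time course and cell counts.

Now look at the clock. This experiment is over in two hours, and the cells take about a day to double. There is no time for a difference in division rate to matter, and the question concerns only retention. So we proceed in the normal way.

First, seed replicate wells from one well-mixed suspension, and rinse them all with the same volume and force. Uneven rinsing is your largest likely source of error.

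Second, prepare cell-free blanks for both surfaces. Polydopamine is dark and can react with assay reagents, so coated wells need their own blank. Confirm also that the coating does not remove the colored product.

Third, include unrinsed wells on each surface with the same cell input and final volume, and use a dilution series to confirm that the readings are in the linear range.

Fourth, calculate the retained fraction for each surface as (rinsed signal − blank) / (unrinsed signal − blank).

Finally, repeat on independent days and report the difference with its confidence interval. If the coated wells retain the larger fraction, conclude that the coating keeps more cells through the rinse. The group can choose its plates on that basis, without any proliferation assay.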